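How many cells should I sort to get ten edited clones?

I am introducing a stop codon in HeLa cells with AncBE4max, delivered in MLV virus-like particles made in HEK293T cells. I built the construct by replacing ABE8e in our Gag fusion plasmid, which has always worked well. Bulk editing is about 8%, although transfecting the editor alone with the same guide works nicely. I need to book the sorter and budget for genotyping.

You replaced only the editor, so your fusion probably still begins with native viral Gag codons. Gag and editor are translated as one protein, and that sequence can restrict editor supply. Transfection bypasses Gag, while ABE8e may be fast enough to tolerate poor loading. Check this before budgeting around 8%.

Order the fusion's Gag with human-optimized codons and identical amino acids. Leave the rest of the fusion and the Gag-Pol helper alone. Make both versions together, measure Cas9 and p30 capsid by ELISA, and compare Cas9-to-p30 ratios. Then run dose curves and compare editing at a matched dose, at your target and a few others. Editor content may roughly double, but the evidence is narrow and editing gains vary by site. If cargo and editing both rise, supply was limiting.

Now genotype a pilot plate made with the better preparation. The average number of wells needed is 10 / (s × f), where s is the fraction of wells yielding clones and f is the fraction of clones with your desired genotype. Add a margin for chance.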